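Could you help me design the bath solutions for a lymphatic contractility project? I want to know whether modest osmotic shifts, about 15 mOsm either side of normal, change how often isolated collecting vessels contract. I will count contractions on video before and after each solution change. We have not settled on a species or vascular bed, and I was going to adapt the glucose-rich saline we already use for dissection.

Start with the sugars, because they affect the rate you are counting. Mouse popliteal lymphatics contract less often in 23 mM glucose than in 5 mM. Sorbitol, a common choice of osmolyte, slows rat diaphragm lymphatics with no change in osmolarity, so treat it as suspect in whichever bed you pick.

First compare your saline with a version containing about 5 mM glucose, and equilibrate future vessels at a level that does not depress frequency. Keep that glucose and all salts identical across solutions. Include enough mannitol in the control that you can go down by withdrawing it and up by adding more.

Because your recipe will be new, compare mannitol-exposed vessels with time-matched, mannitol-free ones at equal osmolarity and non-suppressive glucose. In rat diaphragm, partial replacement of glucose with mannitol largely preserves frequency for about 20 minutes, but your preparation needs its own window. Early divergence calls for another dose or osmolyte.

Within the period of agreement, record a 5-minute baseline, apply one test solution per vessel, and compare peak and late rates with baseline and time controls.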